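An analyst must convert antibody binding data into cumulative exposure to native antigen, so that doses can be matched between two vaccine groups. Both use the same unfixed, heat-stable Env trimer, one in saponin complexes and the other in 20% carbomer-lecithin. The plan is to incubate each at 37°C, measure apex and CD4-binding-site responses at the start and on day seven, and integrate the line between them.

In the linear range, blank-corrected response is R(t) = c × N(t), where N is epitope-bearing protein. Retention is therefore 100 × R(t)/R(0), using untreated starting material, and exposure is its integral. Dividing apex by CD4-binding-site response cancels their shared loss.

Saponin leaves about half after a week, but carbomer-lecithin can erase both signals within three days, so a line to day seven greatly overstates exposure. Sample at 0, 2, 6, 12, 24, 48 and 72 hours too, then integrate. Evidence covers few trimers, so confirm loss on native gels.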